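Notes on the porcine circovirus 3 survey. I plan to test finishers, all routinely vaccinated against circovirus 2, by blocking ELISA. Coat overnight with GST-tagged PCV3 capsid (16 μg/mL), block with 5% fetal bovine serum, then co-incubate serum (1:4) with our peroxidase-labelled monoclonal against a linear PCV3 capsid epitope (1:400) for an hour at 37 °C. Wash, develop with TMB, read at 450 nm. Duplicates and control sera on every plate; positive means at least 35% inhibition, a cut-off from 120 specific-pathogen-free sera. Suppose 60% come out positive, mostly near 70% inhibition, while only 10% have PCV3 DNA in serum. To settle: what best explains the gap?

The two tests measure different things. PCR on serum finds pigs that are viraemic on the day of bleeding, while the ELISA finds pigs that have made antibody at some earlier point. Antibody generally outlasts detectable viraemia, so seropositive animals accumulate as a group ages. Maternal antibody should have largely gone by finishing age, which means that the response is the pigs' own.

Could antibodies from the PCV2 vaccine be blocking the monoclonal instead? They would have to bind at or right beside its epitope on the PCV3 capsid, strongly enough to displace most of the conjugate. The two capsids share only roughly a third of their amino acids, which makes that unlikely, and unrelated pig viruses are poorer candidates still. Also, every pig was vaccinated, yet 40% are negative. If the vaccine were responsible, I would expect some inhibition across nearly the whole group, and weak cross-reaction would tend to put the positives just above the cut-off. Instead, most sit near 70%, twice the threshold, so a modest difference in background between commercial and specific-pathogen-free sera would hardly move the count. Cross-reaction is not a credible source of a gap of fifty percentage points.

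The figures fit an ordinary endemic infection. If all the PCR-positive pigs have seroconverted, about half of the animals have antibody without detectable DNA in serum, and the share is slightly higher if some were infected too recently to respond. Some of these pigs may still carry virus in lymphoid or other tissues, since a negative serum PCR says only that little or none is circulating.

The gap is best explained by earlier PCV3 infection. About 60% of the finishers have been infected and seroconverted, and in most of them viraemia has since ended or fallen below detection, leaving only 10% PCR-positive at sampling.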